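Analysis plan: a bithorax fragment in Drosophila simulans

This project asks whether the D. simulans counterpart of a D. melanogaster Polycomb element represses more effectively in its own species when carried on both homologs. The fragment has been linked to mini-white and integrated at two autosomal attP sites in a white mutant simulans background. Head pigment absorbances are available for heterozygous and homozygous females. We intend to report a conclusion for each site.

Baseline. Before interpreting these readings, we will integrate the reporter without the fragment at both sites. In melanogaster, homozygosity alone can raise mini-white pigment well beyond twofold, by an amount that varies with location. Expecting a doubling could therefore hide silencing. That evidence is limited and may not transfer to simulans, so we will measure each baseline directly.

Sampling. All four genotypes per site will be assayed together, using replicate extracts of 30 to 50 heads from females of equal age.

Primary outcome. With R defined as heterozygote pigment divided by homozygote pigment, the pairing-sensitive silencing score will be R(fragment) / R(empty reporter at that site). Its confidence interval will incorporate all four measurements, and only scores clearly exceeding 1 will count as positive. Sites lacking a control will remain unscored.

Reporting. We will tabulate the four pigment means and both control/test repression indices, flagging readings near background. Conclusions will apply to adult eye reporter output at these sites. Negative scores will not exclude activity elsewhere, and positive scores will not establish function at the native locus.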